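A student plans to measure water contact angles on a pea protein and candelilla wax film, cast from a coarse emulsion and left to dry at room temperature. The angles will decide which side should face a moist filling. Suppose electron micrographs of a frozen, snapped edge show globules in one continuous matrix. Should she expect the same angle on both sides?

A fracture micrograph records the surface a crack leaves. Zones appear only if they look different there, so a continuous image need not mean uniform composition. Indeed, such films show three layers in stained sections, with some wax probably moving toward the air side. Equal angles therefore do not follow.

Locating wax calls for a marker. Add Sudan Red III before emulsifying, and view sections by differential interference contrast at 200× beside a wax-free control. Check for redder bands in bright field, and image both faces by electron microscopy. Measure each side's angle separately.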